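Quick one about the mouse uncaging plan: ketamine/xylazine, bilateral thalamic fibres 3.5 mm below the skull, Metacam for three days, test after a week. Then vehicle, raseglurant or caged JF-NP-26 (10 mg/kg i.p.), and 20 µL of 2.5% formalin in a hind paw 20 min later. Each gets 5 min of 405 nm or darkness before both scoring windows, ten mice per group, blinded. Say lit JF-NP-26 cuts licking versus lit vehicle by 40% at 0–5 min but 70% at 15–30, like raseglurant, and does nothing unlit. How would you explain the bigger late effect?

I start with what drives each phase. Early licking mostly reflects direct nociceptor activation and fast transmission. Late licking involves continuing inflammatory input and central sensitisation, to which mGlu5 contributes more. Uncaging releases raseglurant, a negative allosteric modulator of mGlu5, so I'd expect stronger late inhibition.

Could there simply be more active drug later? By then the mice have had two illuminations and longer for absorption. To explain the gap, early exposure would have to be substantially limiting. Yet raseglurant needs no uncaging and gives the same early effect and the same increase, which argues against cumulative photolysis as the main cause. Both compounds could still be entering the brain, but 20 minutes after intraperitoneal dosing should allow substantial exposure.

I also consider heating or other effects of violet light. Lit vehicle mice get the same schedule, so the comparison accounts for those, while the inactive unlit compound argues against meaningful spontaneous uncaging.

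My explanation is therefore that the late, sensitised phase depends more on mGlu5 signalling than the acute phase does, and that inhibition around the thalamic fibres is enough to reproduce systemic raseglurant's effect. Extra uncaging might contribute a little, but I don't need it to explain the pattern.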